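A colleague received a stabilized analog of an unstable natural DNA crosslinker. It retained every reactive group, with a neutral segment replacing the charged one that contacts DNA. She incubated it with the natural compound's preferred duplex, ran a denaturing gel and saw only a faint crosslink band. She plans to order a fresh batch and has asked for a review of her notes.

Test other sequences before replacing the batch. The missing segment may have both secured the native site and excluded others, so an intact analog could now prefer sites its parent rejects.

Run both agents on matched single-site duplexes carrying single and double base-pair substitutions, at matching pH. Keep each agent below saturation on its best substrate, and rank sites by crosslinked signal divided by total signal. Strong crosslinking at a rejected site would mean that the batch works but is a poor surrogate. Such reversals have little documentation, so this comparison must decide.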